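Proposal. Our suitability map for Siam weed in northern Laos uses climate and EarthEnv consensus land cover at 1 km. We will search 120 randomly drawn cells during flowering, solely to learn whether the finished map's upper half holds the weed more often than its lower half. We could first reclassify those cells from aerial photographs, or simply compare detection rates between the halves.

Review. The map rests on a score with two ingredients, and such scores can credit a group with one property when it is merely rich in the other. Consensus values reflect both cover and agreement among source maps. A weed recorded where maps conflict can therefore seem to shun nearly every class, and that may well be happening in these hills.

However, it misleads when responses are read as habitat, and you are asking only whether a fixed ranking predicts field observations. The upper half either yields more finds or it does not, whatever produced the ranking.

Take the second option. With no avoidance or edge claim at stake, you need neither photographs nor a map of maximum class values. Search all cells with equal effort, and report the difference in detection rates with its confidence interval.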